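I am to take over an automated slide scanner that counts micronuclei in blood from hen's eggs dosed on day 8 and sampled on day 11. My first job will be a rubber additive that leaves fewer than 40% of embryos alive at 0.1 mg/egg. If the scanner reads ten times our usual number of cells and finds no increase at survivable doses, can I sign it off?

That toxic dose is far below the rough 1 mg/egg guide for questioning a negative. Counting more cells improves precision, but I cannot count micronuclei that never formed. Benzo[a]pyrene tests negative on day 8 despite strong toxicity, yet turns positive on day 9, when eggs tolerate much more. That gain has little replication behind it, and my additive may behave differently.

If the counts are flat, I will withhold my signature, find the highest day-9 dose leaving at least 40% viable, give it once that day, and scan day-11 smears.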